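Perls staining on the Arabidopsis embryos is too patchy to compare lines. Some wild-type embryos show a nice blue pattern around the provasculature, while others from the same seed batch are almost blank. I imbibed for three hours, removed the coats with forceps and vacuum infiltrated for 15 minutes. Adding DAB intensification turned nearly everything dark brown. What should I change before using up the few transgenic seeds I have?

My best bet is uneven reagent penetration, with DAB overdevelopment as a separate problem. Mature embryos usually contain enough iron for Perls alone, so optimise that on wild type first.

- Remove the thin, clear endosperm as well as the coat, since it can stay on and block the stain. Keep embryos wet and discard crushed ones.
- Mix equal volumes of 4% potassium ferrocyanide and 4% HCl just before use. Vacuum infiltrate for 30 minutes with every embryo submerged, then leave for another 30 to 60 minutes and rinse well.
- If you need DAB, first block endogenous peroxidases for an hour in methanol with 10 mM sodium azide and 0.3% H2O2. Wash out the acid beforehand and use a hood, because acidified azide releases toxic gas.
- Rinse in 0.1 M phosphate buffer, pH 7.4, and develop in that buffer with 0.025% DAB, 0.005% H2O2 and 0.005% CoCl2. Stop with water once the pattern appears.

Compare old and new methods on about 20 embryos each, including a DAB control without ferrocyanide. Browning there indicates background, whereas a pale control points to overdevelopment or poor washing. If blanks persist, try brief fixation in methanol, chloroform and acetic acid (6:3:1) to improve penetration.

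Once nearly all wild types stain alike, run your transgenics alongside them with identical timings.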